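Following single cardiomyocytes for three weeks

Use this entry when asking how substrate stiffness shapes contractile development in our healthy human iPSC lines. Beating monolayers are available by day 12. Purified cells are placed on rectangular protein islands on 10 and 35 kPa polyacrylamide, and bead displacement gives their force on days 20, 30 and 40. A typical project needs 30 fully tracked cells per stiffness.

1. Purify on days 12 to 16 using glucose-free RPMI 1640 supplemented with glutamine, B27 containing insulin, and 4 mM sodium DL-lactate. This enriches for cardiomyocytes.
2. **Continue this medium until day 40, changing it every second day.** No glucose recovery is needed. Glucose yields bigger, stronger cells initially, but they tend to deteriorate and die earlier, most noticeably at 35 kPa.
3. Replate on day 17, supporting survival with 5 µM Y-27632 and 5% KnockOut Serum Replacement. Wash both out after 24 hours.
4. Register about 90 cells on soft gels, because roughly two thirds will drop out. Pilot stiff gels to determine their larger allowance.
5. Revisit each position under 1 Hz pacing. Confirm capture, as cells on stiff substrates may run faster.
6. Normalise each cell to its day 20 force, and present geometric means with retention. Otherwise, losing weak cells can resemble growth.
7. Validate each line against glucose on both gels for the full period. The evidence is limited, outcomes differ between laboratories, and early rankings can reverse.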